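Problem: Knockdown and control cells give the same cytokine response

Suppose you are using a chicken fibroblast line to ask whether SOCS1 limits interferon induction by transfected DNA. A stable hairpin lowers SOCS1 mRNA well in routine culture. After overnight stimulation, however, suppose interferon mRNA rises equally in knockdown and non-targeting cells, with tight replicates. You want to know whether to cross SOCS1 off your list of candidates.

A knockdown measurement applies to the conditions in which it was made, and a silenced transcript can reappear during stimulation. FGFR1 mRNA does so in hairpin-bearing, tamoxifen-resistant human breast cancer cells after a day of poly(dA:dT) transfection, incompletely in T47D and completely in MCF7. Its level in control cells holds steady throughout that comparison. Whether this extends to SOCS1 or avian cells is an open question, so begin by testing your own samples.

Check: Return to the RNA that gave the interferon result. Amplify SOCS1 and a stable reference from all four groups: non-targeting mock, knockdown mock, non-targeting stimulated and knockdown stimulated. Express each knockdown value as a percentage of the non-targeting value from the same treatment.

If the percentage stays equally low: The hairpin remains suitable, and you can report no detectable effect at that depth of silencing.

If the percentage rises: Follow the protein by immunoblot through the stimulation, and include cells given only transfection reagent. If protein comes back, try a knockout first. Meanwhile, mark the interferon result inconclusive and retain SOCS1 as a candidate.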